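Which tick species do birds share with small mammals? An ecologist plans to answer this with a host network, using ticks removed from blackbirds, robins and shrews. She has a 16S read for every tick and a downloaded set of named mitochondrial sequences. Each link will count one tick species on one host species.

Each link inherits a reference's name. A depositor supplied that name, whereas a search measures only sequence similarity. Naming errors therefore survive perfect matches, even to mitogenomes: JN248424.2, labelled *Ixodes ricinus*, matches *I. acuminatus* at 16S. Merging two species this way can invent host sharing.

Exposing such errors requires independent identifications. So gather several voucher sequences per plausible species, align the exact amplicon, and build a bootstrapped maximum-likelihood tree. Count links using only references that cluster with their own species. Since absent species cannot compete, fill gaps or mark affected links provisional.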